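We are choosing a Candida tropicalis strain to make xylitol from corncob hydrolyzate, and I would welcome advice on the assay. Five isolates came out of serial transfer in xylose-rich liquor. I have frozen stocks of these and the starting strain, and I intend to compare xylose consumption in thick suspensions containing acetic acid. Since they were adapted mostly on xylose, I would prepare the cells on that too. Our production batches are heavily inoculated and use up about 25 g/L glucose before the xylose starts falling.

Prepare each strain twice, on 50 g/L glucose and on 50 g/L xylose in otherwise identical defined medium. Your batches make cells turn on xylose metabolism in acid after consuming glucose. An isolate that excels at this can look mediocre when it arrives already induced, and the adaptation sugar does not tell you which ability improved.

Collect the cells at a matched stage before the sugar runs out, wash in sugar-free buffer, and inoculate immediately at OD 40–50. Use 70 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, holding pH and aeration equal.

Divide the xylose drop by elapsed time and mean biomass, using one window from inoculation until before any flask runs out. Compare isolates with the starting strain within each preculture, and check for a strain × preculture interaction before combining anything. Rank reversal has only slim support, from another yeast, so this is your test of it.

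If the orders differ, trust the glucose-grown order for your batches. Then verify xylitol yield and both volumetric and specific rates in corncob hydrolyzate.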